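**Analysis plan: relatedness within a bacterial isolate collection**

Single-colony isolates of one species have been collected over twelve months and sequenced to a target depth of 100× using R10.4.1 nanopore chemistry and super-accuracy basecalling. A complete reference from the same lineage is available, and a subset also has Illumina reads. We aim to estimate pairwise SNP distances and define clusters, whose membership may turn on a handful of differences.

Candidate sites will come from two callers, Clair3 and PACU, run independently on identical alignments. Clair3's `--haploid_precise` setting can discard true SNPs misclassified as heterozygous, and recounting its output cannot recover those missing from all carriers. Heterozygous calls will not be accepted wholesale, because the false positives would outweigh the gains.

1. Clair3 will use the matching model with `--include_all_ctgs --no_phasing_for_fa --haploid_precise`.
2. Each caller will have an initial frequency threshold of 0.8 and a quality threshold drawn from its own score distribution.
3. Pooled sites will be recounted in all isolates. Bases lacking a clear majority on both strands will become N.
4. Disputed sites will be examined without the haploid option. Restoration will require support from PACU and read counts.
5. Uniquely mapped repeats at normal depth will be retained. Any Gubbins recombination filtering will be compared between callers.
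6. Alleles and trees will be compared, with conflicting branches reported as unresolved.

Pooling and rescue have not been benchmarked, and mapping does not always outperform assembly. We will therefore validate both routes against the Illumina subset and verify borderline clusters with polished assemblies.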